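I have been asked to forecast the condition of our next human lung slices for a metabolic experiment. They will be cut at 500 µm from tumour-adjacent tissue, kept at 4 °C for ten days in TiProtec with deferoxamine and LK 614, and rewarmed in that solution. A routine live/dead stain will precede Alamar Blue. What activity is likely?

Chelators, cold lung tissue and a membrane stain make a combination I recognize. Cells can look whole after losing much of their working capacity, so appearance can conceal a harmful treatment. With these additives, slices stored for three or four weeks end up about two to five times less active than those without, and staining misses it.

There has to be a penalty to conceal, however, and it only emerges beyond two weeks. Ours come out on day ten. Through day 14, both formulations preserve metabolism about equally.

I will forecast roughly 60% of fresh activity, perhaps somewhat more, allowing for donor differences. The recipe stays, with 100 µM deferoxamine and 20 µM LK 614 added fresh, and I will rewarm for the usual three hours before assaying.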